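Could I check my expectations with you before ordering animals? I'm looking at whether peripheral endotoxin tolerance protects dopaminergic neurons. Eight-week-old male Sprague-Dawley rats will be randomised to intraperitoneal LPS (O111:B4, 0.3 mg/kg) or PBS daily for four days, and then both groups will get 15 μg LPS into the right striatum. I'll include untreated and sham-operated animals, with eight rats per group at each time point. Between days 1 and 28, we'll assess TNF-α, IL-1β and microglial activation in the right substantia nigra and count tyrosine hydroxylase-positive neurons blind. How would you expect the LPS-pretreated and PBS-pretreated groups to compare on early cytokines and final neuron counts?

The first thing I'd weigh is whether the pretreatment could itself injure the nigra. Your cytokine and microglial readouts respond to inflammation from either injection, and systemic LPS can affect the brain. However, lasting dopaminergic loss is mainly associated with much larger doses, around 5 mg/kg in mice, and develops over months. Four doses of 0.3 mg/kg in young rats should cause transient sickness and a cytokine response that fades with each injection. To obscure your comparison, they would have to cause a sizeable fraction of the damage produced by 15 μg placed directly in the striatum, which is unlikely within 28 days. Any such injury would also work against apparent protection. The left nigra offers a useful check, since it shares the systemic exposure.

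The other consideration is that tyrosine hydroxylase staining reflects expression as well as survival, so stressed neurons can drop out of the count without dying. That could exaggerate the lesion early on, but by day 28 a substantial deficit is likely to include real loss. A Nissl counterstain would confirm it. If tolerance gave no protection, both injected groups would show similar cytokine rises and similar losses relative to sham, and I see no likely way for this pretreatment to fake a benefit across all your readouts. Although a single systemic dose can prime microglia, repeated daily dosing generally dampens their later response.

I would go ahead, expecting the LPS-pretreated rats to have lower nigral TNF-α and IL-1β over the first days to a week, less microglial activation, and more tyrosine hydroxylase-positive neurons at day 28 than the PBS-pretreated rats. Protection will probably be partial, with counts between those of the PBS-pretreated and sham groups, while sham and untreated animals should be similar. That would support protection by peripheral LPS preconditioning, without by itself showing which cells became tolerant.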